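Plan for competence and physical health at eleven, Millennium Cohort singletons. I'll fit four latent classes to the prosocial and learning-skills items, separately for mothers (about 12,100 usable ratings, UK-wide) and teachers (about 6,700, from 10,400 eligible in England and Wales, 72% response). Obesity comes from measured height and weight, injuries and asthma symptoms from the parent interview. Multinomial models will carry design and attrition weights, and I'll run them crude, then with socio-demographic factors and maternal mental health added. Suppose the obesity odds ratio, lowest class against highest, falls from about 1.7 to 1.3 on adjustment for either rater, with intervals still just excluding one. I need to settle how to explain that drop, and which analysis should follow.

On the log scale, moving from 1.7 to 1.3 removes about half of the association, so the question is which covariates track both competence and obesity. Low maternal education and low income do both. Sex strongly predicts competence ratings, but obesity differs only modestly between boys and girls at eleven, so it should explain little.

Selection into the teacher sample deserves consideration, since it is little over half the size of the mothers' sample. Part of that gap is simply geography, and usable ratings cover about 64% of eligible children. Standard attrition weights may not correct teacher non-response, but materially distorting an odds ratio would require response to depend jointly on competence and obesity. The much fuller maternal sample gives the same estimates, making this an unlikely explanation. Restricting the maternal analysis to children with teacher ratings would check it directly.

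Maternal distress could also colour mothers' ratings, so that adjustment removes a reporting effect. However, obesity is measured independently and teachers' ratings show the same drop, so this is unlikely to contribute much.

The drop is best explained as ordinary confounding by family circumstances, chiefly socio-economic disadvantage, leaving a modest association that is consistent across raters. The next analysis should hold the sample fixed and add sex and ethnicity, socio-economic factors, and maternal mental health as separate blocks, varying their order and comparing standardised obesity prevalences. The socio-economic block should account for most of the change. Adding maternal BMI and the child's BMI at seven would then help show whether the remainder reflects familial or pre-existing weight differences. Until then, 1.3 should be reported as a small adjusted cross-sectional association, which could still reflect residual confounding or an effect of obesity on competence.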